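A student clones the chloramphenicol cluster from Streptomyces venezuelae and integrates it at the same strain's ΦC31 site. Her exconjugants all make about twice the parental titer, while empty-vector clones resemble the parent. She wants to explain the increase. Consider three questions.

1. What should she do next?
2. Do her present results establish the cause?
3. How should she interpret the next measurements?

1. She should delete the native cluster, confirm that production stops, and integrate one verified copy at ΦC31. She should then ferment independent clones alongside her existing strains.
2. They do not, because number and location changed together. Even a consistent doubling fits either cause.
3. Call the empty-vector, relocated and two-copy titers E, R and D. Then R − E measures relocation, and D − R measures also having the native copy. R near E supports dosage, whereas R near D means relocation suffices. Reports are few and conflicting, so she must test her own background.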